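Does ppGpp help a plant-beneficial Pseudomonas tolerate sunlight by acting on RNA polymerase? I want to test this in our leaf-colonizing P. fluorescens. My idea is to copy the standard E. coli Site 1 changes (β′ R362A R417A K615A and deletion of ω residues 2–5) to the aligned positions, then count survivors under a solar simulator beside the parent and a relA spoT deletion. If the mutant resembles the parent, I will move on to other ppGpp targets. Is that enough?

That rule would mislead you even in E. coli. There, the standard allele has a fairly mild effect on ultraviolet survival, whereas β′ K615A I619A D622A Q623A (KIDQ), aimed at the guanine pocket, is nearly as harmful as losing ppGpp altogether. KIDQ is the better template, but you need to establish what its counterpart does in your species.

1. Align the β′ proteins. If those four residues are conserved, change them to alanine and leave ω alone.

2. Test binding before survival. Purify parental and mutant polymerases, assemble elongation complexes, and titrate 0.1–12.5 µM complex against 0.1 µM radiolabeled ppGpp. Spot the mixtures onto nitrocellulose and compare the label retained with the protein. These are E. coli conditions, so make sure your parental enzyme gives a clear signal.

3. Allow for the assay's limits. Even wild-type E. coli complex does not reach saturation in this range, and higher concentrations precipitate, so weak binding can go unseen. Comparing ppGpp-induced pausing in your two enzymes gives a useful second test.

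4. If binding persists, try removing remaining contacts to the guanine base, then measure again.

5. Expose the parent, the verified mutant, the relA spoT deletion and the combined mutant to simulated sunlight, at doses that leave colonies to count in every strain.

6. Read the four curves together. If the mutant approaches the deletion and adds no sensitivity to it, that supports protection mainly through Site 1. Extra sensitivity in the combined strain means the substitutions do something beyond removing the ppGpp response. Survival near the parent's argues for a small Site 1 role only after loss of binding is confirmed, and does not exclude Site 2.

Start with the four-residue counterpart and its binding test, and postpone the search for other targets.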